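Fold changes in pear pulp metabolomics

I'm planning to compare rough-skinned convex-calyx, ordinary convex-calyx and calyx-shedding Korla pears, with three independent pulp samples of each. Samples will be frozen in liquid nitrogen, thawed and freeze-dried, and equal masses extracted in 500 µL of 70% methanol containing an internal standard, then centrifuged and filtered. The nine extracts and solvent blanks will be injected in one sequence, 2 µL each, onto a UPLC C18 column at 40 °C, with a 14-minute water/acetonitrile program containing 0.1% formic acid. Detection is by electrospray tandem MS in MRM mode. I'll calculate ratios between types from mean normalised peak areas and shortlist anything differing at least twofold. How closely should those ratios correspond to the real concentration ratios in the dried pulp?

We are dividing each compound's signal by its own signal in very similar tissue, so response factor and extraction recovery should largely cancel. What might not?

We could have drift between injections. Nine runs take only about two to three hours, over which an equilibrated instrument typically shifts by roughly 5–15%, with little retention movement. The internal standard corrects part of that, and interleaving the types prevents it from tracking pear type. It is very unlikely to manufacture a twofold difference.

We could also have unequal ion suppression, which one standard cannot correct throughout the gradient. But one type would need to lose about half its response relative to another. With equal masses of the same cultivar, that is unlikely except perhaps near the early sugar peak. Diluting the extracts would check such hits.

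Thawing lets enzymes oxidise phenolics and cleave sugars, possibly unequally between types. That changes what the dried pulp contains, without making our measurement of it wrong. To represent living fruit, we should dry it directly from frozen.

We should therefore expect good correspondence, roughly within 20–30% for clean peaks in the linear range. The twofold shortlist is reasonable, with borderline, very weak or saturated peaks being least reliable.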